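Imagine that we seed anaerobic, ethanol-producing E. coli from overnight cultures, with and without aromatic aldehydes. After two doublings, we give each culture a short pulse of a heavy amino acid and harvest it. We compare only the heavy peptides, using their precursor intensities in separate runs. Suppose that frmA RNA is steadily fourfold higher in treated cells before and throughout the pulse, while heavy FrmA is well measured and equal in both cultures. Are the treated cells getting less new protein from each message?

Think first about when an early comparison deserves suspicion. Ordinary proteomics counts every copy of a protein, however old. After two doublings, a quarter of the biomass dates from the inoculum, and most proteins leave mainly by dilution, while the RNA is only minutes old. In cultures like these, total FrmA barely differs even though its transcript is induced, in all likelihood because the control arrives with a supply. With that kind of measurement, you would assay the inocula and sample again after more than fivefold growth.

Now look at what we are counting. A heavy peptide can only come from protein made during the pulse. Anything from the overnight culture is light and never enters our ratio. We also have no need to wait for a large protein pool to catch up, and the transcript difference was steady before labeling began. Nor are we using isobaric tags, which would compress the ratio.

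So we do the usual analysis. First, confirm that the label entered both cultures comparably, and normalize the heavy signals across runs. Second, calculate the treated-to-untreated ratio for new FrmA, which here is one. Third, take the RNA ratio for the same interval, which is four. Fourth, divide the protein ratio by the RNA ratio. That gives one quarter, or minus two on a log2 scale. Finally, put a confidence interval on that value using biological replicates, as you would for any expression result.

What does the number mean? Treated cells accumulate about a quarter as much new FrmA per message. Reduced translation would do that, and so would very rapid destruction of newly made protein, and both act after transcription. Provided that the interval excludes equal output per message, we report a post-transcriptional effect from this sample and keep our preculture routine.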